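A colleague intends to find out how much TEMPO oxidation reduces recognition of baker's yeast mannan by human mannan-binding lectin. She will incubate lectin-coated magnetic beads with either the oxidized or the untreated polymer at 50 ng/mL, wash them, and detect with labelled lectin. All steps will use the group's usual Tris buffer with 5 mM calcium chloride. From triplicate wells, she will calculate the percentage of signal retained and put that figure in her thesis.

The signal gap between these polymers depends on calcium concentration. Oxidized mannan reads lower, but at 30 or 100 mM calcium chloride it recovers partway while native mannan stays put. Her percentage would therefore describe one buffer only.

She should run both polymers at 5, 30 and 100 mM, holding each level through capture, washes and detection, with separate blanks. Her single dose might also saturate the native signal and mask a change. She should titrate from 100 to 0.78 ng/mL, and lower if readings stay at the ceiling.

If the gap shifts, she should test the 5 mM buffer with 75 mM extra sodium chloride. Recovery equal to that at 30 mM calcium would point to a general salt effect.

The cause is unresolved, so the smallest gap has no claim to be the correct one. I would approve the plan with these changes: show the full series, describe a shifting gap as buffer-dependent, and quote the 5 mM result for her assay. Any claim about blood needs a run at physiological calcium.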